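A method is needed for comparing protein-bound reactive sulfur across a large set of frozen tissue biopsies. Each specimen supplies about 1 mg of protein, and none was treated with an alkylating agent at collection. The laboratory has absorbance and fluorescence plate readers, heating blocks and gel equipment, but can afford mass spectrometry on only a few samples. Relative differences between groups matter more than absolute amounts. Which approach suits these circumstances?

I would screen the protein fractions with the sulfane sulfur probe SSP4 in the fluorescence plate reader, then confirm the main differences by an independent method. It is sensitive, scales well and needs no prior alkylation. It reports persulfides and polysulfides together, so describe the result as relative protein-associated sulfane sulfur remaining after storage.

Thaw each biopsy only once, homogenizing in cold pH 7.4 buffer with 0.1 mM DTPA and protease inhibitors, without DTT or TCEP. Immediately alkylate a portion with about 10 mM iodoacetamide or HPE-IAM and freeze it for mass spectrometry. Clarify the remainder and pass it through a spin desalting column to remove small sulfur species. As a starting point, use 25 to 50 µg protein per well in triplicate in black plates, with 10 µM SSP4 and 0.5 mM CTAB. Read after 20 to 30 minutes in the dark, at about 482 nm excitation and 515 nm emission.

Pilot this on spare tissue to establish linearity with protein and recovery of a polysulfide spike, especially if blood content varies, since hemoglobin reduces the fluorescence. Include no-probe blanks, a reduced and desalted negative control, and a pooled lysate on every plate. Randomize groups across plates and match them for storage time and delay before freezing, because unequal losses can mimic biology.

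If the signal is too weak, or persulfidation of particular proteins is the real question, use the dimedone switch assay with in-gel fluorescence. It takes more handling, and the tissue should be lysed directly in the NBF-Cl blocking reagent, so keep a frozen piece where possible. Sulfide release with methylene blue is cheaper, but may consume most of a biopsy, and alkaline versions can also count ordinary disulfides.

Spend the mass spectrometry on a few representative specimens from each group, rather than just the extremes, to check that the difference runs in the same direction.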